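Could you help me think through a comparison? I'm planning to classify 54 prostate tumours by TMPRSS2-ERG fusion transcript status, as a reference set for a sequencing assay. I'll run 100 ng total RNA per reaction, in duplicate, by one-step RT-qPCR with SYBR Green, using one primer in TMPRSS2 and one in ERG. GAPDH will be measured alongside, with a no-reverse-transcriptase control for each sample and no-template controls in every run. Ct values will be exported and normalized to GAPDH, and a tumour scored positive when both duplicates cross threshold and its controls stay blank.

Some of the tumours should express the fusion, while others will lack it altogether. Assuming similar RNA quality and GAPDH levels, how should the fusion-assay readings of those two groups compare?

Let's start with what goes into a fusion-negative well. We have 100 ng of complex RNA, including TMPRSS2 and some normal ERG transcripts, plus two primers with no proper joint target. We also have reverse transcriptase, which works at a temperature where partly matched primers can anneal. In a one-step reaction, both primers are present at that stage, so misprimed cDNAs acquire a perfect primer site at one end. One further mispriming event makes them amplifiable, and primer dimers can form too. SYBR Green then reports these products just as it reports the fusion.

How much would it take? Even a few amplifiable molecules can cross threshold in the mid-thirties, and here no real target competes with them. Because your rule accepts any crossing, that is enough to change a call.

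Would our controls catch it? The no-template well can reveal dimers, but has no RNA to misprime on. The no-reverse-transcriptase well makes no cDNA. Both can therefore stay blank while the tumour amplifies, and duplicates can agree because they share the same transcripts. Normalizing to GAPDH just turns that background into a plausible low expression value.

So we should expect fusion-expressing tumours to cross earlier, roughly in the twenties, but many fusion-negative tumours may also give Ct values, typically in the thirties. How many depends on the primers. Strong expressers should separate, while weak expressers or samples with little tumour may overlap the background, and the present rule is liable to put false positives into your reference set. We should inspect melt curves before exporting Ct values, confirm product sizes and sequence representative bands, allowing for different fusion isoforms. We should also run known fusion-positive and fusion-negative RNA at 100 ng, and score a tumour positive only when its product is verified, or use a junction-specific hydrolysis probe.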